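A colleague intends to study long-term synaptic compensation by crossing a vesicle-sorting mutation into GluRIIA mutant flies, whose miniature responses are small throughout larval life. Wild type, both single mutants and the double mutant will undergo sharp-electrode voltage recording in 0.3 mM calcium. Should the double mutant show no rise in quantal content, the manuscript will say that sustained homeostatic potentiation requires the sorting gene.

The genotypes are right, but the claim also needs recordings at 1.5 mM calcium. With GluRIIA, induction happens in the living larva, whereas expression is measured in whatever saline the experimenter chooses. A mutation can spare the first and make the second calcium-sensitive. The double mutant could therefore look completely blocked at 0.3 mM despite compensating at roughly physiological calcium. This is unusual, but the proposed data would not reveal it.

Record all four genotypes at both concentrations, keeping magnesium at 10 mM in HL3. Use two-electrode voltage clamp for the entire set, which avoids nonlinear summation and keeps a change of technique out of the comparison.

Obtain quantal content by dividing mean evoked by mean miniature amplitude. In each saline, compare GluRIIA with wild type, and the double mutant with the sorting mutant alone, whose baseline release may be reduced at high calcium.

Revise the plan accordingly. Recovery should be published as a calcium-sensitive defect, with "requires" kept for a block at both 0.3 and 1.5 mM while GluRIIA alone compensates.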